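When an antibody leaves something unstained, what have you learned? In fly larvae fixed before staining, the protein Basigin shows in neurons but can be invisible in the epidermis. Give the antibody to live tissue and the epidermis stains. Fixation may hide the site, though nobody knows.

Clumps of huntingtin protein can look like hollow rings with one antibody, while another fills them in. The first one's site is probably less available in the core. In each case, the blank region contains the protein.

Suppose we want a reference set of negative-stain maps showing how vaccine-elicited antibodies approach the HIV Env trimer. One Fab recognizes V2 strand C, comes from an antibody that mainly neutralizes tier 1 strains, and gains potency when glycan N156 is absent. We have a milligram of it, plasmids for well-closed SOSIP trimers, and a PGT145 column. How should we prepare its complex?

Everything here hangs on one site being exposed in whichever form of the target we pick. Preparation and packing can conceal such a site, and then the probe passes it by. A closed trimer may be our fixed larva or our clump's interior, with each protomer screening its neighbour's V2. We would probably see bare trimers and Fab on single protomers, lose our map, and perhaps decide that the Fab wrecks Env.

Neither staining trick tells us the remedy. For that you must know that Env can open without falling apart, into the occluded-open state, and that improved neutralization without N156 hints at an antibody needing it. Make an N156Q trimer, retaining N160 and stabilization elsewhere. Test PGT145 binding before loading that column, and verify intact trimers by EM, because some N156 mutants bind poorly and form more non-native particles. Then incubate 10 µg with 36 µg of Fab in 100 µL overnight at 22°C, alongside the parent. The evidence is slim, so if complexes don't appear, repeat with another strain's Env.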